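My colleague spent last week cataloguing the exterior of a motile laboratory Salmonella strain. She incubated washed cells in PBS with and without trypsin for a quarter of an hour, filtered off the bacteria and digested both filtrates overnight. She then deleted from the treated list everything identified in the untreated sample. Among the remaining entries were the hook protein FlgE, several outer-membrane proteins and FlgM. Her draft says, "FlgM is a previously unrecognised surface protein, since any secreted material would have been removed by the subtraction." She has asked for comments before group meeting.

The bench work is sound, but the sentence about FlgM should go. It depends on secretion contributing equally to both tubes, which this control cannot guarantee.

FlgM is a soluble regulator exported through the flagellar apparatus. During a short stay in PBS, washed cells can leave too little in the filtrate to detect. Adding trypsin may increase export by damaging flagella, free protein associated with the cells, or produce peptides that pass through handling better than the intact protein. The cause is unresolved, and none of these routes requires a surface anchor. Her result is what one should expect for FlgM.

I recommend these revisions.

1. Return to the unsubtracted lists and assign every protein to a surface-anchored, secreted or cytoplasmic class. Only then compare treatments. FlgE and the outer-membrane proteins have independent grounds for being called anchored, whereas FlgM belongs with the secreted proteins.
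2. Replace the claim with "FlgM, a secreted protein, showed protease-dependent recovery." Treat any other trypsin-only secreted hit the same way.
3. Confirm that both filtrates received fresh trypsin for about 20 hours. That makes incomplete digestion an unlikely reason for the blank control, although it says nothing about location.
4. Set FlgM beside ribosomal proteins and elongation factor Tu for every sample. If it is strong where these are weak, and missing from controls where they are plentiful, lysis is a poor explanation.
5. Repeat with independent cultures, starting at 2 µg/mL trypsin for 15 minutes at 37°C. Published support is slim and the pattern may vary by strain.
6. Should she want a mechanism, she could try an inactivated-trypsin tube, an intact-protein spike added to the control before filtration, and immunoblots of pellets and supernatants. These would probe the need for cleavage, handling losses and release, respectively.

She should also avoid claiming a fold increase, new synthesis or an absence of secretion in untreated cells. Identification lists establish none of these.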